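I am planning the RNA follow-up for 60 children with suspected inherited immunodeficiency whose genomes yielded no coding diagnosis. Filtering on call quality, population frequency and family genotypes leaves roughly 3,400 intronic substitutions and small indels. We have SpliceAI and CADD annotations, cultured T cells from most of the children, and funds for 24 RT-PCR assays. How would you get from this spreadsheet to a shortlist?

The standard move is to sort by SpliceAI or CADD and test from the top, which loses many branchpoint variants. Some score zero in SpliceAI, so relaxing its cutoff cannot rescue them all. Keep general prediction for pseudoexons and other defects, but also send all 3,400 variants through the following steps, with no SpliceAI requirement.

1. Annotate with BPHunter, or overlap with branchpoints mapped 3–100 nucleotides before acceptors. Include predicted sites, since experimental maps alone could lose about half the real hits. Searching for the consensus 15–40 nucleotides upstream is an unvalidated fallback.

2. Retain substitutions and deletions affecting the branchpoint or the two preceding bases in transcript orientation. Examine each deletion's full span. In BPHunter, require at least 3 out of 10.

3. Lead with whole-motif deletions and changes at the branchpoint or −2. Favor an intron's only branchpoint, followed by the two closest to the acceptor where there are at most three. Prefer full or relaxed consensus matches, several supporting sources and little population variation. Move pyrimidine swaps at −2 down slightly, and never penalize poor conservation.

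4. Build another list of variants creating an acceptor dinucleotide between the branchpoint and natural acceptor, including weak sites.

5. Guarantee both lists a share of the 24 assays, guided by segregation and clinical fit. Do not sort the combined shortlist by SpliceAI, which would bury these candidates again.

Design the RT-PCRs to reveal both exon skipping and retention of hundreds of bases or the entire intron. Many candidates will be negative, and abnormal splicing alone does not prove pathogenicity.

The advantage over permissive cutoffs or newer predictors has not been measured, and BPHunter's apparent sensitivity is probably optimistic. Before ordering primers, confirm that published variants of both classes survive your pipeline. Review insertions separately, and remember that distal and newly created branchpoints are not covered.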